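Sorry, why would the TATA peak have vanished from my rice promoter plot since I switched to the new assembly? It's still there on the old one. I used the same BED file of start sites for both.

Almost certainly it's because your BED file still holds the old assembly's coordinates. Insertions, gap filling and corrections shift the positions, so the same numbers now point to different sequence. The TATA box sits in a narrow window about 25 to 35 bases upstream of the start site, so even small, variable shifts flatten the peak. You won't get an error as long as the chromosome names match and the positions exist.

To confirm it, extract 100 bases around a few dozen start sites from each assembly and compare them. If the coordinates were transferable, the pairs would be essentially identical. Sample along the chromosomes, since positions near the beginning may still agree.

The fix depends on where your start sites came from:

- If you have the original CAGE or other 5' reads, remap them to the new assembly and call the sites again. This is the cleanest option, particularly if the cultivar differs.
- If you only have the BED file, convert it with liftOver or CrossMap, using a chain file for that exact pair of assemblies. Without a chain file, take about 500 bases around each old site, align them to the new genome with minimap2, and recover the start position from unique, full-length matches.
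- If they came from gene annotation, transfer it with Liftoff or use the new assembly's own. Annotated starts can be imprecise, so a different annotation may give a broader peak.

Afterwards, check how many sites transferred, which should be the great majority for the same cultivar, and replot the same set on both assemblies. The peaks should look nearly identical. If the new one is still weak, check that the chromosome names match, that the strand column survived, and that you're using bedtools getfasta with -s.

If you only need the promoter plot, staying on the old assembly is perfectly valid. Either way, put the assembly name in the BED filename, as the format doesn't record it.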